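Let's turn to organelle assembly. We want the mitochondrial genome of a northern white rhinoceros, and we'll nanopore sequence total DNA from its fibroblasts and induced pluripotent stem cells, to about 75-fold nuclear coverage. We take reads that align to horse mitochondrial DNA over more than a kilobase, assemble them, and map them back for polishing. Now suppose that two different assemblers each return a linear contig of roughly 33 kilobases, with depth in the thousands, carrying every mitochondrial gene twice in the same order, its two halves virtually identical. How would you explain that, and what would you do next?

Mammalian mitochondrial DNA is a circle of about 16 to 17 kilobases, present in hundreds to thousands of copies per cell. Our reads begin wherever a molecule happened to break, so together they overlap continuously around the circle. An assembler building a linear sequence has no natural stopping point, and with reads approaching the length of the genome it can easily go round twice. Two assemblers can do the same thing because both face the same circular overlaps.

We might wonder whether our horse bait has also caught mitochondrial insertions in nuclear chromosomes. It probably has caught a few, but each contributes at most about 75-fold coverage against a depth in the thousands, too little to control the consensus. An insertion would also tend to bring nuclear flanks and diverged sequence, whereas we have two virtually identical halves with nothing but mitochondrial content. Nuclear copies do not explain this contig.

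We therefore read the 33 kilobases as one ordinary mitochondrial genome written out twice. We align the contig against itself to find the exact repeat length, cut out one complete unit of roughly 16.5 kilobases, and join its ends. We then rotate it to the conventional start at the phenylalanine tRNA gene, map the reads back to this single copy and polish again, since they were previously divided between the two halves. We expect the depth to roughly double and to be fairly even, with reads running smoothly across the join.

Finally, we annotate the sequence, looking for 13 protein-coding genes, 22 tRNAs, two rRNAs and the control region, and inspect any frameshifts for nanopore homopolymer errors. That single polished circle is the genome we report.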